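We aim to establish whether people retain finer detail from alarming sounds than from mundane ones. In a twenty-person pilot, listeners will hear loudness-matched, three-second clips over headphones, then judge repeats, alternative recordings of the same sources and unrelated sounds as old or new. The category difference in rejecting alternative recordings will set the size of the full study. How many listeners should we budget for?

Before sizing anything, ask whether the outcome has more than one ingredient. Where an extra ingredient differs between conditions, it produces a bias that replication only estimates more precisely. Microscopes that sense height with a hovering pipette also respond to surface charge, and however many scans are averaged, a weakly charged layer on a strongly charged base looks too thick.

In this pilot, the extra ingredient is failure to retrieve the first clip. If mundane sounds are more often lost, they will attract more rejections and seem better discriminated. You might then budget for an effect of the wrong size, or even the wrong sign.

I would change the pilot before fixing a number. Listeners can answer "new" because they hear a difference or because the original never occurs to them. For pictures, indices based on "similar" and "new" can order emotional and neutral material oppositely; whether sounds do so needs checking. Offer all three answers, with unrelated clips in both categories. Calculate each listener's "similar" rate for alternative recordings minus that for unrelated clips, by category. Then size the study from the variability of the paired differences in that index and the smallest effect you care about.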